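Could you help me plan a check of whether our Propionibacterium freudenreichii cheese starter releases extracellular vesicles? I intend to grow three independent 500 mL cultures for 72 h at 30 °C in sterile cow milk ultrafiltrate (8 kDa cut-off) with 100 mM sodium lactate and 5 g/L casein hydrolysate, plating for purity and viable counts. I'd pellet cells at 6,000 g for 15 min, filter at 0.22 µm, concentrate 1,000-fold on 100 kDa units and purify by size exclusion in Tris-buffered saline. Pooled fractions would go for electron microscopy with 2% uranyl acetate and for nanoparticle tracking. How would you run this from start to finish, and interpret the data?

The main thing to consider is whether the medium could supply lookalike particles. Milk contains vesicles and casein micelles, but neither passes an 8 kDa membrane, and hydrolysate is mostly small peptides. Any mineral or peptide aggregates should look different from membranes under the microscope. Fragments from lysed cells are also possible, although extensive lysis is unlikely in a healthy 72-hour culture with gentle harvesting.

I would run it as planned, taking a bottle of uninoculated medium through alongside. Plate at harvest, allowing about a week anaerobically for counts. Spin, filter and concentrate each culture cold to about 0.5 mL without drying the membrane. Pool the early size-exclusion fractions ahead of soluble protein, keeping the cultures separate. Stain fresh material on glow-discharged grids, where Tris avoids the precipitation that phosphate causes with uranyl acetate. Dilute in filtered buffer for tracking, using identical settings throughout.

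I would expect round or cup-shaped membrane-bound particles, roughly 50–200 nm across. Finding these in all three pure cultures, with counts well above the blank, supports vesicle release by your starter in this medium. Report size distributions and recovered particles per mL of original culture and per viable cell, without claiming a particular release mechanism.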